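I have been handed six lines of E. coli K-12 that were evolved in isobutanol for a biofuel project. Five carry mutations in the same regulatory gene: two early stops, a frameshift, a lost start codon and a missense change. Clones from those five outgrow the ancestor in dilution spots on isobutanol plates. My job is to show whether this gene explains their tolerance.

Most people would start with the Keio knockout, since these mutations look like ways of destroying the gene. But an apparent null may leave residual or altered function. Removing the gene could then make cells more sensitive to isobutanol, and I would discard the right candidate.

So my cloning time goes first to the mutations we actually found. I will put the missense change, an early stop and the start loss separately into our ancestor, at the native locus, leaving every other base alone. If a marker has to stay, my wild-type control gets it too.

Then I will spot tenfold dilutions of the ancestor, each rebuilt strain and its evolved clone on the selecting isobutanol medium and on plain medium. A deletion can go alongside for comparison. Ethanol plates or a stress reporter will not do, because strains can agree there and still diverge on isobutanol.

An allele is sufficient if its rebuilt strain matches the evolved clone. The knockout may well match too, but I will only call them equivalent after seeing that on isobutanol.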